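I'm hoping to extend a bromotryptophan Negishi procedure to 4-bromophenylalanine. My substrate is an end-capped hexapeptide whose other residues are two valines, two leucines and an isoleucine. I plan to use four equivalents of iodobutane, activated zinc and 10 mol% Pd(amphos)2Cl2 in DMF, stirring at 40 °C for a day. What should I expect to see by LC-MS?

Before thinking about the new aryl group, consider whether so oily a chain will dissolve. A reaction in solution draws only on the dissolved fraction of its substrate. If that fraction is small, the intended step can lag while the reagents are consumed in other ways.

Your valines, leucines and isoleucine invite that problem, so I suspect you will see a small product peak and plenty of starting material. You might then dismiss bromophenylalanine unfairly. Look also for a peak 78 Da below the bromine-79 starting peptide, which indicates debromination. This is an extrapolation, as both your residue and your chain length lie outside the established conditions.

With hydrophobic bromotryptophan pentapeptides, stalling and bromine loss in neat DMF probably stem from poor solubility. That coupling accepts DMSO, and DMF/DMSO between 3:1 and 3:2 appears better than DMSO alone. So check whether your peptide dissolves in DMF at the working concentration. If solid remains, run small couplings in DMF and in dry 3:2 DMF/DMSO, keeping everything else equal. If my suspicion is right, the mixture should dissolve more peptide and give more butylated product.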